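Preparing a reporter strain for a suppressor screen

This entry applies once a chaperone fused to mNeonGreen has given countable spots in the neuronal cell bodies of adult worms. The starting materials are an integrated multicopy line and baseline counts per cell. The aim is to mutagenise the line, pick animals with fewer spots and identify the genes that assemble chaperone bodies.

Most people would first confirm the spots at lower expression, but mNeonGreen alone can form largely immobile foci even from one copy. The screen could then select modifiers of tag aggregation.

1. Image unfused mNeonGreen at matched promoter, dose, neurons and age, because being monomeric in vitro does not guarantee diffuse signal.
2. Retag with mEYFP (A206K) and compare at equal, near-native expression, because this fluorophore stays diffuse alone.
3. Screen only spots that survive retagging, are absent from the matching tag-only animals and match antibody staining. Evidence is sparse, so test each reporter.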